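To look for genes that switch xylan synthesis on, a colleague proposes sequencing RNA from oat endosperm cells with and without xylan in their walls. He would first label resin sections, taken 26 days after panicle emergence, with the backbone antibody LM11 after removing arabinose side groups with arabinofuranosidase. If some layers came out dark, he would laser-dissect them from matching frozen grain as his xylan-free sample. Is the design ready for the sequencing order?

Sorting cells by the enzyme-treated image is the natural first move, but it would put xylan-bearing cells in the negative sample. In oat at this stage, three to four layers under the aleurone, the endosperm's outer boundary, remain nearly unstained after arabinofuranosidase and stain strongly after NaOH.

He should make the guide sections with 2 M urea for 30 minutes, a buffer wash, and **0.05 M NaOH for 90 minutes at room temperature**. He should then wash to neutrality, block and apply LM11. A duplicate given xylanase (1 mg/mL, one hour) before blocking should lose its signal. An adjacent enzyme-treated section, imaged identically, will show which cells he would have misassigned. Any region dark under all treatments needs chemical analysis before it counts as xylan-free.

*"Do we actually know why the alkali makes them show up?"*

The cause isn't settled. Removal of acetyl groups is the likely explanation, though loosening xylan from other wall polysaccharides is also possible. Those cells have xylan either way, so hold the order and redefine the samples from the NaOH map.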